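Dear colleague,

Staining for O4 is meant to tell us when cells have joined the myelin-forming lineage. In reprogrammed rat fat stromal cells, however, the factor Sox10 alone brings it up without full conversion, so incomplete recipes look successful.

The dye QUMA-1 has a comparable weakness. It selects four-stranded RNA in human cells, but in fixed malaria parasites much of its glow comes from DNA, so the RNA is overestimated. Their chemistry differs, but both were trusted outside the conditions that earned the trust.

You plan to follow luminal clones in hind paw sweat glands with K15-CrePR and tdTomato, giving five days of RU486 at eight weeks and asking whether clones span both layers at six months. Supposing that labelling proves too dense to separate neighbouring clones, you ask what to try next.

You too are letting one signal certify identity, and it may admit other things in a new setting. Your equivalent of the parasite's DNA is the myoepithelium. One of its cells, marked beside a luminal cell, could look like part of a two-layer clone.

Shortening the pulse is unlikely to cure that, since even two adult days can mark myoepithelial cells. K15 appears more selective while glands are forming. Induce daily on postnatal days 5–9, piloting low doses for sparse labelling, and then let the mice age. Other labs' experience is mixed, so stain day-22 paws for K8 and smooth muscle actin. Start the long chase only if labelled cells are well separated and essentially all luminal.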